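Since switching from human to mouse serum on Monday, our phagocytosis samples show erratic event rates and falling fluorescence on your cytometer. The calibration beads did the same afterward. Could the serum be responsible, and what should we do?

Yes, the serum could have started it, but since the beads are affected too, the immediate problem is almost certainly in the fluidics. My best bet is a partial clog, because mouse serum can carry fibrin and lipid, and may clump your bacteria or cells. Trapped air is next, especially if a tube ran dry, followed by a leaking sample seal or sheath cap.

Pause the samples, check the tanks and seals, and bleed the sheath filter. Run 10% bleach for ten minutes on high, then water for ten, and prime twice. Check fresh beads, plotting fluorescence against time. If priming alone restores them, it was probably air. If the rate, intensity and CVs remain off after two cleaning cycles, the probe or flow cell needs attention from facility staff or an engineer.

For the next run, spin the thawed serum at about 10,000 g for ten minutes at 4°C and take the clear layer beneath any fat. Keep it cold, since mouse complement is labile. After phagocytosis, wash the cells, resuspend with 2 mM EDTA, and pass them through a 40 µm mesh. Run beads before and after a few samples to confirm the fix.

Repeat the affected runs since Monday, as their falling fluorescence can't be read as reduced uptake.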